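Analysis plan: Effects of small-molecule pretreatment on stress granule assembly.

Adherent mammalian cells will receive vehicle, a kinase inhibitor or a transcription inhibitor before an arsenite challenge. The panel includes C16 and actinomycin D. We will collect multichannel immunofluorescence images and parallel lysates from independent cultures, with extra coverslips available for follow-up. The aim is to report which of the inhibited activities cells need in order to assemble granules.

Granule loss alone will not be attributed to a compound's target. Although arsenite acts mainly through HRI, the PKR inhibitor C16 (5 μM, from one hour before stress) can largely abolish granules without diminishing eIF2α phosphorylation. Both C16 and actinomycin D redistribute HuR and TIA-1 to the cytoplasm, so redistribution will be our primary check.

1. We will stain HuR after each compound, with and without stress, and compute mean nuclear intensity divided by mean cytoplasmic intensity per cell. Values below matched vehicle will indicate relocation.
2. Granules will be scored on endogenous YB-1, because HuR and TIA-1 backgrounds move and overexpressed YB-1 suppresses assembly. Signal will equal total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
3. We will plot signal against the HuR ratio across doses and pretreatment times. Claims about a target will require inhibition that leaves HuR in place, or genetic depletion.
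4. Lysates will be probed for phospho-eIF2α. Granule loss with sustained phosphorylation will be classed as a downstream or parallel block.
5. Suppressors will be retested against 2.5 μg/ml puromycin plus 10 μM VER-155008, then washed out under continued stress. For C16, we expect granules and nuclear HuR to recover together in roughly an hour.
6. To test nuclear dependence, cells will receive 1 μM cytochalasin D for one hour. Coverslips will be spun inverted at 8,000 × g for 25 minutes at 34°C, washed, and rested for an hour before drug and stress. Suppression in intact cells but not their enucleated neighbors will indicate that the nucleus is required.

We will report HuR as an indicator, since causation is unproven. Existing evidence covers one cell line, leaves lower C16 doses unresolved, and establishes nuclear dependence only for actinomycin D. C16 might also change phosphorylation of RNA-binding proteins. Polysome-trapping compounds such as cycloheximide act differently and will be interpreted separately.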